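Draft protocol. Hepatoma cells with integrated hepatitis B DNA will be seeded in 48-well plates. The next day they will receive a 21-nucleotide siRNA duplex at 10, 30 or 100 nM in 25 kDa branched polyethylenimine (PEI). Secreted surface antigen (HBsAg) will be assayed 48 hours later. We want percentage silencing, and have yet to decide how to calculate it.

Comments. The sequence arrives inside a bulky package, and a reference lacking that package will assign all its incidental effects to recognition of the target. Cytometrists meet this when an antibody stains the wrong cultured blood cells, probably through receptors for antibodies in general. A no-antibody control cannot show it.

Here, the package could exaggerate silencing. Branched PEI with non-targeting DNA of 30–40 nucleotides can lower HBsAg by 50–60% despite normal viability and e antigen, and short DNA duplexes also suppress it. Whether siRNA does so is unknown, so build in the test.

1. At every dose, include a non-targeting duplex matched for length, chemistry and PEI ratio. Carrier alone, naked oligo and plasmid complexes all miss the DNA effect.
2. Include untreated wells to reveal any suppression by that control.
3. Report silencing as 100 × (1 − targeting signal / non-targeting signal).
4. Repeat with another carrier, confirming uptake and loss of target RNA.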